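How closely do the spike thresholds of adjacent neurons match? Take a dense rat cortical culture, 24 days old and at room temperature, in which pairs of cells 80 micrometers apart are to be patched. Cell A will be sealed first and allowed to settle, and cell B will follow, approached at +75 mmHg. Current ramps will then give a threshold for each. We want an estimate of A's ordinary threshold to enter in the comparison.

The usual approach is to record promptly and average over many pairs, but averaging cannot remove an error that always points one way.

Consider how A's reading arises. Approaching and indenting B mechanically launches a calcium plateau, and the neighbors it reaches become briefly more excitable. At time t after B's seal,

measured threshold = T − R × d(t) + noise.

Here T is A's ordinary threshold, R is 1 if the plateau reaches A and 0 otherwise, and d(t) is the temporary drop. Averaging removes the noise and leaves

bias = −p × d(t),

where p is the fraction reached. With p near one third, though it varies widely, and d about 2 mV at one to two minutes, the mean is too low and individual cells are shifted unequally.

We cannot identify R from input resistance, which shows no clear change. We can, however, bring d(t) close to zero, because threshold recovers with time. That works whatever the value of R. Start timing at B's seal, and deliver the ramps 10 minutes later.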